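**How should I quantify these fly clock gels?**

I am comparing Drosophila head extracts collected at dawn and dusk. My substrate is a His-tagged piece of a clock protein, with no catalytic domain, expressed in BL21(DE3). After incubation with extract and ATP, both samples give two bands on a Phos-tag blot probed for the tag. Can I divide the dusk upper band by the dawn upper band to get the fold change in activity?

An upper band forms when Phos-tag slows molecules carrying phosphate, and your protein has had two chances to acquire it: in the bacteria and in your reaction. E. coli can phosphorylate a recombinant protein that has no kinase domain. Any such background enters both halves of your ratio and pulls it toward one. It could even account for the whole band. The evidence is too sparse to predict the amount, so test each preparation.

Run the purified protein alone, with and without phosphatase, on Phos-tag and ordinary gels. A slow band that appears only with Phos-tag and fades with phosphatase means it arrived phosphorylated.

If you see that, clean up the batch, provided your kinase does not depend on a priming phosphate, as some clock kinases do. Use alkaline phosphatase without a His tag in 50 mM Tris-HCl, pH 8.5, and 1 mM MgCl₂. Try six hours at 37 °C on a small portion, adjusting dose and time until the band stops fading. Keep a mock tube, and look for precipitate or degradation. Then repurify on Ni-NTA so that no phosphatase enters your assay, dialyze into kinase buffer without phosphate or EDTA, and recheck on Phos-tag before aliquoting.

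Whether or not cleanup was needed, use one batch throughout. Begin with 2 µg substrate, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Include a no-extract tube and, for each extract, a complete reaction stopped immediately.

Run dawn and dusk on one gel, calculate f = upper/(upper + lower), and **compare f(end) − f(zero) between them**. Verify loading on an ordinary gel and check that phosphatase reverses the new shift. Any difference describes the overall balance of kinases and phosphatases in the extracts.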